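Four bands can appear on a gel when PCR copies just two versions of a transcript. Long and short strands pair up, leaving a loop, and these hybrids can pass for additional, longer versions.

In RNA sequencing, the primer that starts the copying can turn up in products resembling real RNA ends, possibly because the enzyme copies the primer and then jumps templates. A bulky cap on the primer suppresses them. In both cases, the preparation adds to the population being surveyed.

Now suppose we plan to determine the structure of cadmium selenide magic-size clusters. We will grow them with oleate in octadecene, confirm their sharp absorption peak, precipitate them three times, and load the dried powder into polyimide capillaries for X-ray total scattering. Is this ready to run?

Notice that delicate material gets processed after its only inspection. Anything formed then will be credited to the original. Our clusters correspond to the real transcripts, washing to the copying, and any larger particles to the extra bands. They would make the structure seem too big and too ordered.

Oleate-capped cadmium sulfide clusters can partly become ordinary quantum dots during purification, for unknown reasons, though labs' results are mixed. For the selenide, that is a suspicion to test first. Compare an aliquot's spectra before washing, after each wash and after drying, looking for new absorption at longer wavelengths. Make a trial batch with phenylacetate from the start, since that ligand preserves the sulfide clusters. Temperature alone also switches the sulfide's isomer, even in powder, so hold yours steady through drying, storage and measurement, and repeat the spectrum after scattering.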